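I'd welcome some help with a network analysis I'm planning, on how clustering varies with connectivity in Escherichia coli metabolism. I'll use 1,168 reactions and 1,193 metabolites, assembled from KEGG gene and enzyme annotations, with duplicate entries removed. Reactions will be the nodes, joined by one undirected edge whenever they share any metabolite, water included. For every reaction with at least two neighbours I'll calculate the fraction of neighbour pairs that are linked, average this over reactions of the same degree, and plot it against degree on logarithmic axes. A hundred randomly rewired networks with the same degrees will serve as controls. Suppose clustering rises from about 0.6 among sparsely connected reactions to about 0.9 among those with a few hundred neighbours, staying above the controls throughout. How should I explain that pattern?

The explanation starts with how the edges are made. A metabolite taking part in m reactions joins all m to one another, forming a complete clique. Water, ATP, protons and NAD can each occur in a hundred to several hundred reactions in a network this size, so a reaction with a few hundred neighbours will usually have acquired most of them through one or a few such compounds.

This effect is large enough to produce the whole pattern. As a rough illustration, a reaction with 300 neighbours through water and 15 through other metabolites has clustering of at least (300 × 299)/(315 × 314), or about 0.91, from the water clique alone. A sparsely connected reaction whose neighbours fall into two separate groups of six and two has 16 linked pairs out of 28, or about 0.57. Clustering therefore rises as one huge clique comes to dominate the neighbourhood, without any special biological organisation.

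The rewired controls do not exclude this explanation. They preserve degrees but break up the cliques that the construction guarantees. Even reactions assigned metabolites at random, with the same metabolite frequencies, would be expected to exceed those controls.

The rise from 0.6 to 0.9 is therefore best explained as mainly a consequence of linking reactions through ubiquitous metabolites, and it is not evidence that highly connected reactions form tight functional modules. To test for further structure, shuffle the reaction–metabolite table while preserving each reaction's number of metabolites and each metabolite's number of reactions, then rebuild the reaction network for each control. Also repeat the analysis without water and other currency metabolites, or using only main substrate–product pairs. Most of the high-degree group should disappear, and the rise will probably weaken or reverse. Only clustering beyond the new controls calls for a further biological explanation.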